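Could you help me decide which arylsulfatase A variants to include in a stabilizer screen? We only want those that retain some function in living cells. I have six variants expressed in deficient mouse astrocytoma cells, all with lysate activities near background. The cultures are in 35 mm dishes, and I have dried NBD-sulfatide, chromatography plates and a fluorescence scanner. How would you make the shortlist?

People usually load with albumin and extract the cells, but poor delivery and product export can make useful variants look dead. Exploit sulfatide's negative charge instead. Combine 5 nmol, dissolved in 1.5 µL methanol, with 1.5 µL of cationic FuGENE HD per dish. This should boost uptake three- to fourfold, but verify it against albumin because supporting data are few. Load for 6 hours, wash, and chase for 18. Then extract and chromatograph the chase medium, where most products accumulate. Shortlist variants whose released products, including galactosylceramide, exceed those of deficient controls.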